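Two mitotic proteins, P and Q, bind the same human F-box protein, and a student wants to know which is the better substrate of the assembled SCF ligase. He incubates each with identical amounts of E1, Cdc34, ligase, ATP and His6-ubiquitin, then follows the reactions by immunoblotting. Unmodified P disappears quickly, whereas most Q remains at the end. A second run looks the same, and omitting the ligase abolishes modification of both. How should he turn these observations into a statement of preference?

A hasty verdict for P would credit the ligase with a difference that the ubiquitin tag might have caused.

To see why, start with the band. A molecule leaves the unmodified pool when it receives its first ubiquitin. If U is that band's unsaturated intensity, conversion is 1 − U(t)/U(0). Antibody sensitivity cancels in this ratio, as it does not in comparisons of ladders.

Let k be the initial ligase-dependent slope with untagged ubiquitin, and let f be the factor by which His6 changes it. The student has observed

apparent preference = [k(P)/k(Q)] × [f(P)/f(Q)].

This equals the true preference only if f(P) = f(Q). Sharing a reagent does not ensure that, because His6 can strongly inhibit modification of one substrate and spare another. Replication leaves both factors in place, and omitting ligase measures neither.

The procedure follows from the equation.

1. Assay P and Q with tagged and untagged ubiquitin side by side. Use 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C, with no-ligase controls.
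2. Stop samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes. Probe for the substrates and obtain the control-corrected initial slopes.
3. Compare the ubiquitins. Rescue of Q alone reveals bias. Similar gains for both suggest a general tag or stock defect. No gain directs attention to folding, binding, priming and E2 choice, for which UbcH5b can be tested separately.
4. Report k(P)/k(Q) from the untagged reactions, where f is one by definition.

No standard value of f can replace these measurements. Support for the effect is limited and qualitative, and its size, frequency and mechanism are unsettled. P remains a valid in vitro substrate whatever happens, but its lead over Q must survive removal of the tag.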